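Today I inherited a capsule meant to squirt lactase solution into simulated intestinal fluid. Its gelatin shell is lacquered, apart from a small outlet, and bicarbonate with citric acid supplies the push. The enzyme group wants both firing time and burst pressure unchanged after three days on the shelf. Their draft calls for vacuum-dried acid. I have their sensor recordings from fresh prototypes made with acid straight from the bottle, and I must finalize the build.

The draft pairs dried acid with a bare gelatin outlet. Drying removes water that helps the reaction along, and wet gelatin seems to weaken while it waits for the gas. I could end up with a stable capsule delivering less than half the prototype's pressure.

If only pressure mattered, I would keep the monohydrate and dry just the air. Since timing matters too, I will vacuum-dry the acid at 55 °C for three nights and shield the outlet. That means dipping body and outlet three times in a 7% ethanol solution of enteric polymer that dissolves above pH 5.5. Beside the powder, I will swap the lacquer for a more water-permeable polyurethane, which helps only alongside that covering. Assembly and foil sealing still need 15–19% relative humidity, followed by room-temperature storage without desiccant.

Each capsule gets 30 minutes in simulated gastric fluid to build pressure before transfer, since an hour risks rupture. This recipe has little testing behind it, so I will check at least five fresh and five stored capsules against the pressure the lactase jet needs.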